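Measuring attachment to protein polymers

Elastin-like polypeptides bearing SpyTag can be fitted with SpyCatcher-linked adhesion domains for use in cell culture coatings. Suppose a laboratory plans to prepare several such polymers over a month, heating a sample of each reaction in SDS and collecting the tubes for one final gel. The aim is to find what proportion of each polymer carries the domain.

Heating should not be assumed to end coupling permanently. Experience at the bench, rather than published work, shows that long-stored denatured samples overstate SpyCatcher attachment to virus-like particles. Whether polymers behave likewise is unsettled, and a gel cannot date a bond. Archived tubes therefore count only when they reproduce a fresh aliquot's value and when partners denatured separately, combined and archived identically remain unjoined. For this series, have a gel waiting for each preparation, load directly after heating, and report the conjugate band's share of the combined coupled and uncoupled polymer signal.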